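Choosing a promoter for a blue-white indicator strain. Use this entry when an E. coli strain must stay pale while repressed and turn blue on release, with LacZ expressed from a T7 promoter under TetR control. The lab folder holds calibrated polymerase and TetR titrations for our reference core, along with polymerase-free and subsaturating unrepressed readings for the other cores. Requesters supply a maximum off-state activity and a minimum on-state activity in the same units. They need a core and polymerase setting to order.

1. Screen the polymerase-free readings. Redesign assemblies with host promoter activity, or add it to background β, because it uses up the off-state allowance.
2. Fit G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with TetR level R and drive x = polymerase/K_A. Unrepressed data give α, β, m and each core's K_A. Leave m free, because activation need not be hyperbolic.
3. Fit K_R and n from the TetR transition, and take δ = (floor − β)/x where TetR is still rising. These carry across cores with the same operator arrangement.
4. Cap drive at (off limit − β)/δ. This is the deciding step, because leak grows with drive and surplus TetR cannot suppress it. Reusing the reference floor would approve strong promoters that turn blue while repressed.
5. Choose a combination below the cap that meets the on target at R = 0 and the off limit at your available TetR level. If none does, change the operator arrangement and refit K_R, n and δ.
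6. Measure the chosen strain's off state, because predictions across polymerase levels are less established than those across cores.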